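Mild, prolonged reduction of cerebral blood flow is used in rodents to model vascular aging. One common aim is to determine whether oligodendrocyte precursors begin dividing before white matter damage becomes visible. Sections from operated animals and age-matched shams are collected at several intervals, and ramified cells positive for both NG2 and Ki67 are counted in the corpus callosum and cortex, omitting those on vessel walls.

Include Iba1 in the same stain, and accept only nonvascular NG2+/Iba1− cells as presumptive precursors. Neither ramification nor the absence of an infarct establishes identity, because microglia can divide, bear NG2 and preserve their arbors in apparently healthy tissue. Their response to a mild insult can be large: in young adult rats, their dividing population is approximately eight times baseline a week after 10 Gy of radiation. That figure does not predict the response to reduced perfusion, so overlap must be determined for each group and interval.

Acquire confocal planes about 0.5 µm apart, and attribute a marker to a cell only if it encircles the Ki67+ nucleus. Record Iba1+ cells as microglia or macrophages even when NG2 is bright. On companion sections, verify that virtually all NG2+/Iba1− cells express PDGFRα. Present the two cycling populations per cubic millimeter, keeping regions and time points separate.

A panel that already excludes microglia, such as PDGFRα with Olig2, requires no such adjustment.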